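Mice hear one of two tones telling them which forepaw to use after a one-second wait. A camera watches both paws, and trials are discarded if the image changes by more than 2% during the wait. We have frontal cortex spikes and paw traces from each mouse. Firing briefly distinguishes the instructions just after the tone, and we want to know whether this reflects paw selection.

Approximate firing as r = s + bm, where s is instruction-related activity, m is movement, and b is movement sensitivity. Subtracting condition averages gives Δr = Δs + bΔm. The threshold caps m without making Δm zero, so tiny instruction-specific twitches can produce tuning even when Δs = 0.

Therefore, test Δm. For each mouse, predict the instruction from accepted trials' tone and delay motion, referenced before the tone, using cross-validated linear discriminant analysis. Accuracy above shuffled labels makes the tuning possibly movement-related. Then check whether tuning appears in mice whose motion is uninformative, and rest selection claims on them.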